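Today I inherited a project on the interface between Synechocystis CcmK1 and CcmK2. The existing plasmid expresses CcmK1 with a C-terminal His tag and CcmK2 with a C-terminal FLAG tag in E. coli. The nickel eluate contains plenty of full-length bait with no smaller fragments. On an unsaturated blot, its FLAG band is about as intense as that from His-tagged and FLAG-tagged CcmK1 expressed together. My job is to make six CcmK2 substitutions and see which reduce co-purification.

Is this plasmid a good enough parent? Tag placement becomes a problem when it damages the bait or leaves the wild-type partner signal too faint for comparisons. That happens with CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be cleaved and tagging both proteins at the same end weakens detection.

My pair is CcmK1 and CcmK2, which work well with two C-terminal tags, and the data in hand agree. The bait is intact and abundant, and the partner signal already matches the bait mixing with itself. I have ample room to see a decrease, so moving the tags would solve nothing.

I will make the six substitutions directly in this plasmid. I will grow and purify them alongside wild type and the CcmK1 self-pairing control, load the eluates consistently and keep the exposure below saturation. As in any pull-down, I will check partner expression and bait recovery before attributing a weaker band to weaker association. The primers can be ordered this afternoon.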